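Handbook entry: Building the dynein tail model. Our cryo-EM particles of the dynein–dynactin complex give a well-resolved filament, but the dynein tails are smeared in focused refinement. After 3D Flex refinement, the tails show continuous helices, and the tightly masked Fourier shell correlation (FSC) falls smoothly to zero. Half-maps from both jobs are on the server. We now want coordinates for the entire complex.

1. Calculate the FSC from each job's unfiltered half-maps, first unmasked and then with one common tight mask. The flexible halves share a deformation model that may correlate their noise, and masking can hide this by removing the solvent.

2. Follow both unmasked curves to Nyquist. They should decay and remain near zero. A late plateau, bump or rise unique to 3D Flex suggests overfitting, so record where it starts. If both jobs show it, check for duplicate particles.

3. If overfitting is suspected, use the flexible map only for the tails, because its fine detail may be noise. Low-pass filter it to their local resolution or slightly coarser. That resolution must be clearly coarser than the onset.

4. Fit known tail structures into that filtered density with distance restraints. Leave side chains uninterpreted, since the density cannot support them.

5. Refine the resulting full model against the conventional focused map, whose halves were refined independently. Keep reference restraints to protect the tails' geometry.

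6. If the unmasked curve is instead clean and density improves, you may refine against the flexible map to its local resolution, although bias is not ruled out.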